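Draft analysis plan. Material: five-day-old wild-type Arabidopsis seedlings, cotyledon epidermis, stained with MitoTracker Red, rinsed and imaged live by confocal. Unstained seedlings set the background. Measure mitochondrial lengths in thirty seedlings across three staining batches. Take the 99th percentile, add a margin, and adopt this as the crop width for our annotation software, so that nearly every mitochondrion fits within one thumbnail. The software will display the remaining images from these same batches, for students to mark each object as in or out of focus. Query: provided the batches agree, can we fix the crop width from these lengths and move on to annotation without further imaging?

What does this number have to do? It has to size a thumbnail so that students can see a whole object. It makes no claim about mitochondria in an undisturbed plant.

Could the preparation change the lengths? Yes. The dye, laser exposure and low oxygen under a coverslip can all alter mitochondrial shape. Does that matter here? I don't think so. The measured images and the displayed images come from the same batches. Any swelling or elongation should appear in both, and the crop needs to fit what was actually recorded. Agreement between batches would not prove that the shapes are natural, but I don't need it to.

Are unstained seedlings a fair background? They capture autofluorescence, including any chlorophyll signal that reaches the red channel. They miss stray dye in walls or cytoplasm. That could shift the measured edges slightly or add a few false objects. I expect the effect on crop width to be small, and a slightly generous crop costs little.

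What about blur? Lengths are easiest to measure on sharp objects, while students will also see defocused ones. Those look wider. But a confocal pinhole rejects much of the defocused light, so objects tend to fade before they spread far. The planned margin should cover this. A clipped faint halo would hardly prevent a focus judgment anyway.

Is the sample large enough for a 99th percentile? Thirty seedlings should supply many hundreds of mitochondria, and probably thousands. Objects within a seedling are correlated, but three batches give a reasonable spread. A rare long mitochondrion may overrun its thumbnail, which the goal of fitting nearly every one already allows.

I am confident that the plan suits its purpose. If the batches agree, fix the crop width and move on to annotation without further imaging.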